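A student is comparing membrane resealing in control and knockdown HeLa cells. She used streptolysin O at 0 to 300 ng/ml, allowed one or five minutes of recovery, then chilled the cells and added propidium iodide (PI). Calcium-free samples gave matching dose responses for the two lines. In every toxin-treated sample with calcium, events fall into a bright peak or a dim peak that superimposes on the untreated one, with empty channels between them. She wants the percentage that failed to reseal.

The right gate follows from how a cell acquires its signal.

PI added after recovery enters through whatever openings remain. A cell's fluorescence is therefore its background plus the dye admitted during staining. A sealed cell stays at background, while a freely permeable one becomes bright.

A cell with a small remaining leak would sit slightly above background. Many such cells would move the dim peak rightward or form an intermediate population, and a valley gate would call them repaired. That situation requires a gate at the upper edge of the no-toxin peak. It can also go unseen when a single mild dose is followed by a long recovery.

Here, the dim peak matches the untreated one and the gap is empty, even after one minute and across the dose series. Repair is all-or-none at this assay's resolution, so the ordinary valley gate is right.

1. Select single cells, applying the same debris exclusion throughout.
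2. Put the boundary in the valley and keep it fixed.
3. Record the bright percentage, P, for each sample, and P₀ for its matching no-toxin control.
4. Account for cells that were already permeable. Only 100 − P₀ percent started intact. If a fraction f of those fails to reseal, then P = P₀ + f × (100 − P₀).
5. Rearrange to obtain the percentage that failed: 100 × (P − P₀)/(100 − P₀).
6. Plot this against dose for each recovery time, and compare independent replicates where controls mostly reseal but are beginning to fail.

The matching calcium-free responses argue against unequal wounding, so a reproducible difference can be read as a difference in repair.

Laboratories have had mixed results on partial resealing, so peak shape needs checking in each system. She should repeat the overlay with each replicate, confirm by imaging attached cells, and report her valley-gated percentages.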